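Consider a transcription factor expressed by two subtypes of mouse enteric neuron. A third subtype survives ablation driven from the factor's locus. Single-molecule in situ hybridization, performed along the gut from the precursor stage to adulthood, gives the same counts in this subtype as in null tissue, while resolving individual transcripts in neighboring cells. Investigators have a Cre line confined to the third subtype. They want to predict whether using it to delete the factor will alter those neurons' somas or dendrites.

Predict no change, and test that prediction with an ordinary comparison of mutants and littermates.

Survival alone would not justify this advice. Ablation kills only above a certain level of expression, and a cell below that level may still make enough factor to rely on it. Where a factor is graded across subtypes, deletion can then push even the weakest expresser beyond its normal range. Here, however, transcripts have been counted directly. The counts match null tissue at every age and position examined, and the neighboring cells show that the assay works. The third subtype has no detectable product to lose.

The comparison takes five steps.

1. Breed Cre-positive mice with two floxed alleles and Cre-positive littermates with normal alleles. Having Cre in both groups controls for effects of the driver itself.

2. Confirm recombination in DNA from the targeted neurons, because an already absent transcript cannot report whether deletion succeeded.

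3. Prepare whole mounts from matching gut segments at the same age. Identify the subtype with established markers, and count its cells per unit area.

4. With genotypes concealed, measure soma area, total dendritic length and branch number. Average the cells within each mouse so that the animal is the unit of analysis.

5. Report each difference between genotypes with its confidence interval. Decide beforehand how large a change would matter, and use pilot variability to choose enough animals to detect it.

There is no reason to extrapolate a shift from the two expressing subtypes or to add behavioral tests in search of a subtle deficit. Because deletion is confined to the third subtype, its neighbors keep the factor, and indirect effects through them are not expected either. If the intervals exclude a meaningful change, conclude that these neurons do not need their own copy of the gene for the traits measured.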